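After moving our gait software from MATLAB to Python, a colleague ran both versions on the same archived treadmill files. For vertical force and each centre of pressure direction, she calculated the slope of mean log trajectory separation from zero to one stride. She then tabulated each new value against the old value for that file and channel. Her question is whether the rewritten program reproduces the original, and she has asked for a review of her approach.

The one-stride comparison suits her purpose, and she should keep it. Window choice would matter if she were treating these slopes as equivalent summaries of each signal's rapid divergence. Vertical force finishes that phase within a stride, whereas centre of pressure takes longer, so such an interpretation could call for endpoints based on each curve's height.

Every comparison in her table, however, is between two calculations on an identical signal. Whatever portion of the curve the old program includes, a correct translation must include too. Differences in rise time between channels cannot create a discrepancy within a pair, and changing the fitting rule during translation would obscure the test.

To finish, she should set a numerical tolerance and examine the largest absolute difference, since a high correlation could hide a constant offset. She should also compare the underlying curves point by point. For any mismatch, the first things to inspect are array indexing, spline settings, neighbour exclusion and inclusion of the final sample. If curves and slopes agree within tolerance, she can accept the translation for this calculation.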